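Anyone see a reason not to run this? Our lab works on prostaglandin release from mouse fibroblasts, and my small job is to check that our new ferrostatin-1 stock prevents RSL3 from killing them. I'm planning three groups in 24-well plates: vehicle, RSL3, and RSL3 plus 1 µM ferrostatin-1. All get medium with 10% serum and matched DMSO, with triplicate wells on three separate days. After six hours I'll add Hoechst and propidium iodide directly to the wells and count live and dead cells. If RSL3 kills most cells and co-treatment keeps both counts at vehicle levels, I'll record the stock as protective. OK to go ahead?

Ferrostatin-1 has to get from the DMSO stock, through the medium, and into the membranes where it traps lipid radicals. Could much be lost on the way? Precipitation is unlikely at 1 µM. Some will bind serum proteins or plastic, but this dose is comfortably above what usually protects cells in 10% serum, and six hours leaves little time for decay. A badly degraded stock would fail to rescue, which is what the test should reveal.

RSL3 faces similar losses, and serum antioxidants or dense cultures can blunt its effect. Could weak killing masquerade as protection? Your rule requires most cells to die with RSL3 alone, so an ineffective challenge cannot pass the stock. Matched DMSO likewise removes solvent as an explanation for a difference.

Does the fibroblasts' prostaglandin production matter? Arachidonic acid can go into prostaglandins as well as the membrane lipids that oxidize in ferroptosis, and these treatments might shift that traffic. That would complicate a prostaglandin measurement, but your endpoint is whether the cells remain present with intact membranes.

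Where could the cells themselves go before being counted? Dying fibroblasts round up and detach, and washing would discard them. Adding the dyes directly avoids that loss. Some might still float out of focus or disintegrate, lowering the dead count, but they would also be missing from the live count. Because you require both counts to match vehicle, vanished cells cannot be mistaken for rescued ones. Six hours is also too short for extra division to replace a mostly killed population.

Cells that exclude propidium iodide at six hours could die later, but lasting survival is more than this stock check needs to establish. Nor do you need an exact potency to show that the working dose works. Triplicate wells on three separate days are ample for a difference as large as majority death versus vehicle-level survival.

Go ahead as written, and record the stock as protective if your criteria are met.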